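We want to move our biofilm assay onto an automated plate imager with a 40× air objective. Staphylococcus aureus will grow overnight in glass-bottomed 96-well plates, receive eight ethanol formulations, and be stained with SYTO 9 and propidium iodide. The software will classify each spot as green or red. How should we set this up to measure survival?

Before automating, examine untreated, treated and ethanol-killed wells at high resolution, ideally by structured illumination, and obtain colony counts from duplicate wells. Ethanol-treated staphylococcal biofilms can contain many hollow green rings, probably damaged cells, which your imager could record as live spots. Not every lab gets the same result, hence the local check.

Give rings their own category in the detailed images, and class them as damaged if they increase while colonies decrease. Since your imager is unlikely to separate them, use colony counts for each formulation's survival figure.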